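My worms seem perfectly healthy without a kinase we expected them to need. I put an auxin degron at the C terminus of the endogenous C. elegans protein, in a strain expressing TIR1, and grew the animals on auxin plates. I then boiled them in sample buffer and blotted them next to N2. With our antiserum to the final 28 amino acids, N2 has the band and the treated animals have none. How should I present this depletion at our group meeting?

A slide saying "kinase absent, worms healthy" could be describing animals with a normal amount of kinase. Antisera to short terminal peptides sometimes rely on the chain ending exactly where the peptide did. Extending it with a degron can erase all signal, however thoroughly you boil the sample. How commonly this happens is not established.

The sample you most need is the degron strain grown without auxin. Load it with treated animals and with N2 from both kinds of plate, all at the same stage. Make two blots, one for your antiserum and one for an antibody against an internal or N-terminal region. An anti-degron antibody can also reveal the fusion, although it would overlook any untagged kinase.

Accept an antibody only if it shows a band of kinase-plus-tag size in untreated degron worms. Should none do so, say that expression remains unverified. Otherwise, dilute that lysate to find the faintest measurable amount and the linear range. Divide the loading-corrected auxin signal by the untreated signal and subtract from one. Present that fraction with both lanes visible.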